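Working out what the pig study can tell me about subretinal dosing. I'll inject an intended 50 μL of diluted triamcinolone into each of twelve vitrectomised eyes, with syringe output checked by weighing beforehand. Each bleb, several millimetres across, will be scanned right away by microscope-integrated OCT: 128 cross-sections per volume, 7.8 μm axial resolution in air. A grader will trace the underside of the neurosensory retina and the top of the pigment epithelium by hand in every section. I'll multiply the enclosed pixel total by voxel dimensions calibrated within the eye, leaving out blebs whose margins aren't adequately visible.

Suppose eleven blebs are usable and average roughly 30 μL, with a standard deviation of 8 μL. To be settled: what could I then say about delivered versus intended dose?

We have a gap of 20 μL to explain, so let's see whether measurement could produce it. Weighing has checked the syringe output, and calibration within the eye accounts for magnification and refractive index. What about tracing, especially where triamcinolone shadows the floor? For a bleb with a base of roughly 40 mm², a consistent 25 μm boundary error gives 1 μL. We would need to be wrong by about half a millimetre everywhere to lose 20 μL, which is implausible with visible boundaries and closely spaced sections.

Next, could excluding one bleb bias us? It might have been the largest, but if it held the full 50 μL, our mean would rise only to about 32 μL. That leaves the conclusion intact.

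Now we can put uncertainty on the mean. Dividing 8 by the square root of eleven gives a standard error of 2.4 μL, and a 95% confidence interval of about 25 to 35 μL, well below the target.

So we can say that, with this technique, the subretinal volume immediately after injection averages about 60% of that intended, with a confidence interval of roughly 50 to 70%. Delivery also varies appreciably between eyes, with a coefficient of variation near 27%, including some measurement error. Reflux or leakage into the vitreous cavity is a plausible explanation, although these scans do not establish where the remainder went. We should report the result as delivered volume, since the mass of suspended triamcinolone retained need not track the fluid exactly.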